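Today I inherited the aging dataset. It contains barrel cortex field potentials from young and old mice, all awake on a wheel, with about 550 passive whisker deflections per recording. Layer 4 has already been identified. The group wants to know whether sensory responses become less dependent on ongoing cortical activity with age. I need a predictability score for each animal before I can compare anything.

The natural first move is to predict responses from onset level and the 1–5 Hz share of 1–50 Hz power. But that band belongs to anesthetized cortex, and in awake mice I could lose around a third of the explainable variance. If aging shifts the informative frequencies, unequal losses could masquerade as weaker dependence.

I will therefore give every recording the same wide search, with several lower cutoffs from 1 Hz and upper cutoffs from 5 to at least 40 Hz. Spectra will cover the two seconds before deflection. Level will be the final 10 ms average, referenced to the period 1000 to 200 ms before onset. From level and each ratio, I will predict two principal component weights of the onset-subtracted first 25 ms.

Five-fold cross-validation inside 70% of trials will pick the band. The other 30% will supply variance explained, which I will average within animals before comparing ages.

I do not know whether old mice benefit equally, so I will show the chosen bands and conventional scores too. An age difference that disappears after tuning would point to the band.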